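Sheared salmon sperm DNA can leave Cas9 cutting only a small fraction of its target, probably by tying up the enzyme. Why plasmid interferes less is unresolved. The general point is that a target's abundance cannot predict output when others draw on what it needs.

**Exercise**

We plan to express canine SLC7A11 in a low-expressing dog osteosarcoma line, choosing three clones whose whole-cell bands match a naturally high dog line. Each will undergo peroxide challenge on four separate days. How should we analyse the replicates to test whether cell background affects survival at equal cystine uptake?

**Solution**

The analysis presumes that equal amounts perform equally, but an added component may lose a shared resource to existing users. Here SLC7A11 corresponds to the target, its trafficking partner SLC3A2 to Cas9, and other transporters to the competing DNA. All three clones could import too little, and replication would make an uptake difference look convincingly like a background effect.

In human lines, added SLC7A11 tends to supply less uptake per unit of protein than endogenous SLC7A11, probably for this reason. In dog cells, check first. Include clones with clearly stronger bands, and measure labelled cystine uptake per cell in unstressed clones, parent and reference together. Choose three that match the reference's uptake, anticipating heavier bands. Then compare survival, treating day as a block and reporting each clone's measured uptake.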